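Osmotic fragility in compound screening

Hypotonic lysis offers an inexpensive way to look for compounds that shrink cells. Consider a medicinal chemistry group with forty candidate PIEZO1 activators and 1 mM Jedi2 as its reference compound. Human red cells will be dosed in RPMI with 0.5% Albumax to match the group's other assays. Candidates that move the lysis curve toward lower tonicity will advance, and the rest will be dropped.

Establish when the reference responds before rejecting any candidate. In RPMI/Albumax, 1 µM Yoda1 dehydrates cells detectably only after some 6 hours, although half an hour suffices in saline containing 2 mM calcium. Jedi2 at 1 mM appears similarly slow in medium. A convenient two-hour screen could therefore discard real activators.

Run Jedi2, Yoda1 and donor-matched vehicle at 37 °C, with readings at 0.5, 3, 6 and 24 hours. Little or no separation should be expected through the second reading. In parallel, expose cells to 1 µM Yoda1 for 30 minutes in the calcium-containing saline. A response there distinguishes a delay in the medium from a failed assay.

Score each well series by subtracting the vehicle's half-lysis tonicity from the treated value. Screen at a time when the references score clearly below zero, and keep a 24-hour reading for apparent failures. Confirm hits by measuring cell water.

Support for these timings is slim, and new compounds or higher doses may act at different speeds, so give each promising candidate its own time course.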